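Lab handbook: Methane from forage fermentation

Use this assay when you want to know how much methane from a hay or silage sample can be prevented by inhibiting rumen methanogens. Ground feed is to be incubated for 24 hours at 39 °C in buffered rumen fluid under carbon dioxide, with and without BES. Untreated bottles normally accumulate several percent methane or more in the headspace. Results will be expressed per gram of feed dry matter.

The percent-level methane in these oxygen-free bottles settles how to read them. In oxygenated mountain lake water, where methane forms in traces, 0.5 mM BES raises net production about a third of the time, and subtraction then fails as a measure of methanogens. Rumen fermentation makes so much more methane that an addition on that scale would vanish within the scatter between bottles. The ordinary comparison applies.

1. Keep fresh rumen fluid warm, then strain and buffer it under carbon dioxide. Air and chilling both depress the activity you want to measure.

2. Weigh equal portions of feed into at least three control and three BES bottles. Determine dry matter on a separate portion so that wet and dry forages can be compared.

3. Add BES at the lab's validated rumen dose, and give controls the same volume of oxygen-free water. This keeps dilution and headspace equal.

4. Dispense the inoculum while stirring, alternating between treatments, because particles and their attached microbes separate on standing. Include feed-free blanks for both treatments, since rumen fluid brings its own fermentable material.

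5. Seal the bottles and incubate them together for 24 hours at 39 °C, so that all share the same conditions.

6. Record pressure before withdrawing gas, then measure methane against standards spanning the expected range. Total gas can differ between treatments, so percentages alone can mislead.

7. Calculate moles of headspace methane as xPV/RT, where x is the methane mole fraction, P is absolute pressure, V is headspace volume, R is the gas constant and T is temperature in kelvin. Deduct the matching blank and divide by feed dry mass.

8. Subtract the BES mean from the control mean. Report that difference, with its uncertainty, as the methane prevented by inhibiting methanogens.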